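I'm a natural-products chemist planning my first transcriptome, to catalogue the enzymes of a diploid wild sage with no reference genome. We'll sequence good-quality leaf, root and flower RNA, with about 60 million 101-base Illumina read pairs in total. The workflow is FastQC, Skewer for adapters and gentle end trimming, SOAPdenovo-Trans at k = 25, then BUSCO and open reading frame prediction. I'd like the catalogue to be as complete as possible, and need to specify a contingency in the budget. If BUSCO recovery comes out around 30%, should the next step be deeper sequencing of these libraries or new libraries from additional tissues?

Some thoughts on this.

Would 30% make sense as a sampling problem? I doubt it. BUSCO looks for conserved genes, many of them expressed in most tissues. Good leaf, root and flower RNA should contain a large majority. Extra tissues could add specialised enzymes, but would hardly supply the missing 70%.

Is the depth too low, then? Sixty million pairs give about 12 billion bases. That is normally enough for a useful plant transcriptome. Rare transcripts will be missed, but most core genes should appear.

Where else could they be lost? Gentle trimming should discard little, and FastQC would reveal poor reads. Heavy ribosomal contamination is possible, but unlikely with good RNA and ordinary poly(A) selection. That leaves me looking at the assembly.

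Why might it struggle here? A wild sage may be highly heterozygous, even as a diploid. Alleles, related genes and splice forms all create branches in the assembly graph. A single short k-mer cannot resolve them all, and coverage varies enormously between transcripts. SOAPdenovo-Trans may then return short contigs or gapped scaffolds. BUSCO can score those genes as fragmented or missing although their reads are present. Your cytochrome P450s and terpene synthases could suffer too, because they belong to large families of similar sequences.

Would more reads cure that? Probably not. They would pass through the same assembler and meet the same branches. I am fairly confident that such a low score would reflect processing more than sampling, though I cannot be sure of the exact cause. Happily, the test needs only computing time.

My contingency would be reassembly of the existing reads, ahead of either sequencing option. Use Trinity or rnaSPAdes, then rerun BUSCO in transcriptome mode with the same plant lineage set. I expect recovery to rise substantially without new libraries.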